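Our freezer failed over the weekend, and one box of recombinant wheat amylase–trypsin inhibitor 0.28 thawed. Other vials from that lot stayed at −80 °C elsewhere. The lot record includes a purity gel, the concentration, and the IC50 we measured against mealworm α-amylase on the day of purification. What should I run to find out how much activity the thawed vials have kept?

Repeat your mealworm amylase assay with dilution series of thawed and continuously frozen protein side by side, in matched buffer. Report percent activity remaining as 100 × IC50(frozen) / IC50(thawed), checking that the frozen reference still agrees with your record.

The target needs rethinking when a recombinant wheat inhibitor has no amylase or trypsin inhibition to begin with, as can happen with CM3 from human cells, for which α-glucosidase is better supported. Your lot had a measurable amylase IC50 when fresh, so you already have a valid baseline.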